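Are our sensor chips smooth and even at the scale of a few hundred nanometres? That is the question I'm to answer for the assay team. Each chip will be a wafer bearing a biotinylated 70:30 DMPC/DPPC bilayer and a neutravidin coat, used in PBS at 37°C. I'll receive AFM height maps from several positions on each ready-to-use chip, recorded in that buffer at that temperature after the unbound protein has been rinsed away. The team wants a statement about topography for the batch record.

Most people would open the height maps, look for patches and call the chips even if there weren't any. I think that is right here.

It goes wrong when the picture is of bare lipid and the claim is about a coated surface. This blend looks uniform on its own at 37°C, but limited imaging shows features under 300 nm across after neutravidin binds. Even fluorescence wouldn't rule those out, and neither would complete recovery after bleaching.

My maps, however, will be taken with the neutravidin already attached, on the actual chip, under the conditions of use. Any relief that coupling produces will be there for the tip to find, whether it comes from gel domains, clustered protein or something else. I can read the images at face value.

I'll begin by matching each file to its chip and checking that the pixel spacing and image quality can resolve the sizes in question. Fields of 3 µm × 3 µm are suitable.

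Next I'll level each image, taking care that the processing doesn't erase real patches, and compare forward and backward traces to recognize scanning artefacts.

Then I'll inspect every field for raised areas, depressions and holes, noting the width and height of anything I find. I'll compare positions and chips so that one attractive image doesn't stand for the batch.

Finally, I'll write down the result with the support, coating, buffer and temperature. Any features will be described by their dimensions, since a height map doesn't identify them.

Bare scans would help to show when a feature arose, and a coated fluid reference would help to judge mobility, but the record asks for neither. I'll go ahead with the maps as supplied. If they are featureless, I'll enter the coated chips as uniform by AFM at the scale requested, and if they aren't, I'll record them as uneven.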